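A separation reports where molecules travel, and different molecules can travel together.

Some enzymes lengthen chains with alternating neutral sugars and charged units. On an anion-exchange column, the two additions shift short chains in opposite directions, so products can emerge with the starting material and a working enzyme looks dead.

Likewise, a reverse transcriptase's jump to an intended second template is often scored by product length. Jumps to another copy of the first template can give the same length, inflating the score. Both assays credit a mixture to one component.

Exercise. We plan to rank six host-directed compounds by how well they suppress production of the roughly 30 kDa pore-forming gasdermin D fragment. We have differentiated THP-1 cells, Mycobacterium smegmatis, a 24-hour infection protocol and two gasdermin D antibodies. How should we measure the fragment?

Solution. The target is specified only by size, so any similar fragment will be counted with it, as the wrong template's products are. Cleavage would be overestimated, and an effective compound could look weak.

Infected THP-1 cells can indeed give two bands at 30–32 kDa. Two different antibodies recognise both, but only the upper matches the pore-forming fragment. Prepare a reference by giving differentiated THP-1 cells 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run it beside the samples on every 12% Bis-Tris gel, and rank compounds using only the co-migrating band, normalised to actin.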